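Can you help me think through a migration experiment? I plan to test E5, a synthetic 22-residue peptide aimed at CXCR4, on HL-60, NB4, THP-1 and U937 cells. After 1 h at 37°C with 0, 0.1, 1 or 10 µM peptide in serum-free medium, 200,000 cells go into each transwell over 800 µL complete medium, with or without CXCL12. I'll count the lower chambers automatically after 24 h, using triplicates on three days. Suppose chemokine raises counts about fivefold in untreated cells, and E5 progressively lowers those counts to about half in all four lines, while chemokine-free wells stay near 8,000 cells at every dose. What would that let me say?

Untreated counts would rise from about 8,000 to 40,000 with CXCL12, and E5 would bring that down to about 20,000. Could cell death explain the drop? Killing enough cells to halve those counts should also push the chemokine-free wells towards 4,000, yet they hold steady at every dose. That argues against toxicity, slowed growth or a general loss of motility as the explanation.

After subtracting baseline, the chemokine-dependent count falls from roughly 32,000 to 12,000. You could therefore say that E5 dose-dependently inhibits CXCL12-induced migration in all four lines, by roughly 60% at the highest dose, while sparing basal migration, consistent with its intended action on CXCR4.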